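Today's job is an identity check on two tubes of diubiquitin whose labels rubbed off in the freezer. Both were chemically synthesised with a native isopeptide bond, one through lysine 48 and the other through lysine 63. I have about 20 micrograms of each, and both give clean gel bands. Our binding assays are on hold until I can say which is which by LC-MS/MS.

Could preparation cost me the linkage? Heat and long, mildly alkaline digestion can strip ubiquitin from esters, and DTT cleaves cysteine thioesters. These dimers were built with lysine amides, which withstand all three, so survival standards and gentler conditions would add nothing.

I will boil, run the gel and digest overnight with trypsin as usual. Then I will search for +114.0429 Da on lysine, allowing missed cleavages. Each tube gets its new label once an accurate precursor and its fragments place diglycine on residue 48 or 63.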